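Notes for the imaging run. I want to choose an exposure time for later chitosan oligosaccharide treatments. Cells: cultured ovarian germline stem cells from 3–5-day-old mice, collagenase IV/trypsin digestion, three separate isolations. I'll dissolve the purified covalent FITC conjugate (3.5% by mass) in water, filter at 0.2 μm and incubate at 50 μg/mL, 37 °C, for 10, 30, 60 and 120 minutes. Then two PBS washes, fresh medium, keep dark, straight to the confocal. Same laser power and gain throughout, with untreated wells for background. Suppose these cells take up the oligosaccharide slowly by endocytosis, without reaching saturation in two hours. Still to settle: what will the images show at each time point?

I'll follow the label from the tube. The oligosaccharide is water-soluble, so it should pass the filter with little loss. Taking 3.5% as the FITC content, 50 μg/mL supplies roughly 4.5 μM fluorescein, which is plenty to image. The thiourea linkage should survive two hours in culture, and purification should have removed most free dye.

Could the tag itself stick to cells and imitate uptake? It would have to outshine the internalised material after two washes. Fluorescein is anionic and fairly hydrophilic at medium pH, and this loading is only about one dye per sixty sugar units, so that seems unlikely. The sugar's amino groups could hold some conjugate on the surface, but that should give an early rim, which confocal sections can distinguish from growing internal puncta.

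Next the conjugate enters endosomes. Some is recycled out, while some reaches late endosomes and lysosomes, where acidity dims fluorescein severalfold or more. That will make me underestimate the amount inside. To erase the time trend, though, dimming and export would have to cancel new arrivals. With slow, continuing uptake, the less acidic compartments are still filling early on, and the accumulating acidic pool still contributes some light. I expect a less than proportional increase, with a reversal unlikely.

Finally, washing removes the unbound conjugate and leaves the vesicular pool behind. Going straight to the microscope in the dark allows little time for export or bleaching, and untreated wells show me the autofluorescence.

I therefore expect little above background at 10 minutes, perhaps a faint rim and occasional dots. At 30 minutes I should see sparse cytoplasmic puncta, at 60 minutes clearer and more numerous ones, and at 120 minutes the strongest signal, partly perinuclear, with the nuclei largely dark. I'd set the gain on a 120-minute well to avoid clipping. Of these times, I'd choose 120 minutes for the greatest loading, recognising that uptake is still continuing then.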